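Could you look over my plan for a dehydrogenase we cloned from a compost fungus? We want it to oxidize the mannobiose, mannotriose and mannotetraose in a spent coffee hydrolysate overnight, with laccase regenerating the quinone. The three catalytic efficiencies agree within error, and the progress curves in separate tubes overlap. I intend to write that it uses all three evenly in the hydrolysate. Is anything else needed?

Yes, put the three sugars in one tube first. An enzyme can handle them alike separately yet take the longest first when they are together. That behavior is documented only thinly, so test yours.

Run an equimolar mixture in triplicate under your overnight conditions, keeping both enzymes constant per reducing end. Sample while conversion is partial, and quantify every sugar and acid chromatographically, checking that each pair's total holds steady. With f as the fraction oxidized, calculate ln(1 − fA)/ln(1 − fB). Claim even use only if this stays near one for every pair.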